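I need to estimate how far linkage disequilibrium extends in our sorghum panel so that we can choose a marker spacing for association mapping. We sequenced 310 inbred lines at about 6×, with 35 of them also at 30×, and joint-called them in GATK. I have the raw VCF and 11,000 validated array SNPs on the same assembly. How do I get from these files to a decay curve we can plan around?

Your curve depends on which SNPs you accept. False SNPs correlate poorly with their neighbors, so decay looks too fast and you would order more markers than you need.

Use variant quality score recalibration (VQSR), but screen the array sites first. Even validated polymorphisms can be measured badly by your reads. Such sites teach the model to accept artifacts, and a sensitive tranche lowers its cutoff to keep them.

1. Pull the array positions from your raw VCF, and discard records with QD < 2, FS > 60, MQ < 40 or SOR > 3.
2. Give VariantRecalibrator the remainder as both training and truth, with a prior of 13.
3. Recalibrate the full raw SNP set and apply the 99.9% tranche.
4. Plot mean r² against distance for passing SNPs.

Support for this approach is limited, so draw a benchmark curve from your 35 deep lines. Use hard-filtered SNPs with complete calls, at least two minor allele copies and at most 20% heterozygosity. If your recalibrated SNPs decay much faster in those same lines, try a stricter tranche before choosing a spacing.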